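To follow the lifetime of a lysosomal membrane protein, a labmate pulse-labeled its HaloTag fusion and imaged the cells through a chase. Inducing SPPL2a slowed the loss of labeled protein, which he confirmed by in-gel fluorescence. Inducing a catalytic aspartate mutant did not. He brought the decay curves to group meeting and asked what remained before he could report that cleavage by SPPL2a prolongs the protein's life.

The usual next move would be to mutate the other aspartate and repeat the chase. Agreement would look reassuring, but both residues can contribute to a site that holds a partner uncut and keeps it safe. Either substitution could release the protein for degradation even if cleavage played no role. His curves measure lifetime without revealing which function extends it.

The review therefore asked chiefly for an inactive PAL-motif variant, which leaves the aspartates in place, and for binding data. The work should proceed as follows.

1. Prepare matched inducible lines for vector, wild type, each aspartate mutant and the PAL variant. Add a cleaving variant with a change near an aspartate to test local perturbation.
2. Assay them all on a known substrate, such as the CD74 amino-terminal fragment. Try several PAL substitutions if necessary, accepting only one with no detectable processing and normal expression and localization.
3. At a fixed chase time, normalize remaining label to starting label. Calculate R = (mutant − vector)/(wild type − vector), and give its uncertainty across independent inductions. A nonsignificant test cannot establish equal protection.
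4. Immunoprecipitate the fusion and correct the accompanying protease signal for fusion recovery. Include a related protease verified to reach the same compartment.
5. Judge the inactive variants jointly. R near one in any of them means cleavage is dispensable. Protection by PAL, with both protection and binding lost in the aspartate mutants, suggests shelter at the active site. Binding without protection throughout points toward proteolysis. Loss of both throughout is inconclusive.
6. Test occupancy by seeing whether the target inhibits SPPL2a but not the relative. Check mRNA, then examine endogenous proteins in knockouts of each partner, since induced levels can exaggerate an interaction's importance.

The supporting evidence covers just one overexpressed pair, without a structure. His PAL variant might itself lose binding, which step 4 would reveal.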